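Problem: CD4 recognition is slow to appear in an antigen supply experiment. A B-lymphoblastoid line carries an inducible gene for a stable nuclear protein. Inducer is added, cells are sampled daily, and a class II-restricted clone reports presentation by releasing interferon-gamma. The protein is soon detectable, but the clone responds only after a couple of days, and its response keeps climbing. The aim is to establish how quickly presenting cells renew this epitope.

The cells began without a pool of antigen. Class II draws slowly on accumulated protein, so this curve includes days spent building that pool and can understate the speed of renewal.

Use cells that already present the epitope, and strip them. Although class II is considered resistant to brief acid washes, a long, cold exposure can remove its recognition while leaving cells able to present again.

1. Wash in PBS and resuspend in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for **20 minutes on ice**.
2. Neutralise with excess complete medium, wash repeatedly, and reculture beside unstripped cells.
3. Sample immediately, through the first day, and for several days. Fix in 1% paraformaldehyde, quench in 0.2 M glycine (10 minutes each), and wash.
4. Assay below saturation and calculate (stripped − background)/(unstripped − background), using antigen-negative cells as background.

If the first value is not near zero, adjust the exposure. Few epitopes have been tested, so also confirm viability and that peptide-pulsed stripped cells stimulate your clone.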